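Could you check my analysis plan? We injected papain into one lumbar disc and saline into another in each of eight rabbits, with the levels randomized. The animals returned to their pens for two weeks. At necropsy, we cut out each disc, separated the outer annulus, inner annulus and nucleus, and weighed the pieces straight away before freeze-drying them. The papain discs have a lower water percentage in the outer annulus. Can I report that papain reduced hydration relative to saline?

Yes, provided the confidence interval supports it. Calculate papain minus saline within each rabbit and report each region's mean difference, with intervals adjusted for the three comparisons.

This reading can fail in cultured discs, where control outer annulus may absorb medium and make normally hydrated treated tissue look dry. Laboratories disagree on that effect, so check it against day 0 discs from the same animals if you ever move to culture. Your discs stayed inside the rabbits until weighing and had no medium to absorb. Go ahead with the paired comparison.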